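How much can a "specific" label conceal? In the resting mouse abdominal cavity, CD115 is commonly taken to mean macrophage. Apparent dendritic cells display it too, so they swell the macrophage total unless another stain, for the protein RELMα, is used to divide the mixed group.

Likewise, the biosensor KB1691 is treated as a readout of the signalling protein Gs, although activating its Gq/11 relatives also produces a response. Blocking those relatives exposes their contribution. In both cases, two sources are being recorded under one name.

**Worked case**

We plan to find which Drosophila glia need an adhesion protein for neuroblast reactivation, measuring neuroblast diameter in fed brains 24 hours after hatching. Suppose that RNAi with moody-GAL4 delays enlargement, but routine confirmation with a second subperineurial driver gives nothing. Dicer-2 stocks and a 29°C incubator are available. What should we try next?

The confirmation assumes that tools with the same description select the same cells. Yet moody-GAL4, like CD115 or the sensor, takes in a second source: almost half the neuropil glia at this stage, alongside most subperineurial glia. The other driver may be weaker, or may spare the cells that matter. Simply strengthening it could waste that clue.

Map both drivers first with histone-RFP and Repo staining under the assay conditions. Identify glia by position and morphology across whole hemispheres. Calculate the fraction of each subtype labelled, and the fraction of labelled nuclei that are subperineurial. A second stain can correct a count but cannot locate a phenotype, so also borrow the inhibitor strategy: silence moody-GAL4 in neuropil glia with GAL80. A persisting delay would support a subperineurial requirement.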